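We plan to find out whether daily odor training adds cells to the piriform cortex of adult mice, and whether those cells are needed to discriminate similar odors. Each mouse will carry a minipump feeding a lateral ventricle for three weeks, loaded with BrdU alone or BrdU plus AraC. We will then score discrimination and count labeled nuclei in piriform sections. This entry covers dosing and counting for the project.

1. Check delivery before committing the cohort. In rats, ventricular BrdU labels few or no cells in lateral regions, and ventricular AraC leaves medial amygdala counts about unchanged. Mouse piriform cortex is lateral too, so the same could happen here.
2. Inject BrdU instead of pumping it, since empty sections could otherwise be mistaken for an absence of new cells. General practice is 50–200 mg/kg intraperitoneally, daily throughout treatment. Give every group the lowest dose that yields reliable counts without impairing growth, and treat counts as relative.
3. Run a few AraC and vehicle mice at the planned age, dose and duration.
4. Count piriform cortex and a periventricular region, which shows whether the infusion worked at all.
5. Calculate each region's knockdown as 1 − (mean AraC count ÷ mean vehicle count). If neither falls, examine the pump, dose and sample size. If only the control falls, try local infusion and recount.
6. Start behavioral testing only with a regimen that lowers the piriform count, because normal discrimination otherwise says nothing about those cells.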